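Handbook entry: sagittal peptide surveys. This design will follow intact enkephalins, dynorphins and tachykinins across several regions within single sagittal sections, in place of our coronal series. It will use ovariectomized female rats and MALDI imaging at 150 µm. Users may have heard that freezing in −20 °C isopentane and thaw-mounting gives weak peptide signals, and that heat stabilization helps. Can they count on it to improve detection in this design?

Yes. With freezing alone, many of these peptides reach only about one sixth to one half of their heat-stabilized intensity. The gain holds across several brain regions in these rats, and the cutting plane does not change it. The following is one serviceable procedure.

1. Heat the fresh, whole brain to 95 °C before any freezing. This step matters most. It denatures most enzymes, and halting peptidases is in all likelihood why it helps.
2. Start the conductive stabilizer one minute after decapitation, with the holder evacuated and compression set to minimal. Fixed timing keeps animals comparable, and gentle pressure limits distortion.
3. Transfer the brain to −80 °C to preserve it until cutting.
4. Give 12 µm sections a 35-second wash in 45 mL of chloroform to remove interfering lipids.
5. Apply 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile containing 0.2% trifluoroacetic acid, which extracts peptides into the matrix.
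6. Note any small voids, so that they are not mistaken for peptide-poor tissue.

Use heated brains throughout the survey, and acquire at 150 µm.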